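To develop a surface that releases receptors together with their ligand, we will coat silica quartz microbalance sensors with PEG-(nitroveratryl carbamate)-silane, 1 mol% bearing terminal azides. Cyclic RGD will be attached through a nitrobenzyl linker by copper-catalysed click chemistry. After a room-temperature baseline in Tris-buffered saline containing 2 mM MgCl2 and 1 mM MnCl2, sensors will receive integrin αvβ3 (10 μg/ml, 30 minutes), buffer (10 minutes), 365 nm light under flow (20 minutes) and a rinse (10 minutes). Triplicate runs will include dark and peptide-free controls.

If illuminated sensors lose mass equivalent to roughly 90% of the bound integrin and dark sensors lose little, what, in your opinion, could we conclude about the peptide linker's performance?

Let's draw the layers from the bottom up: silica, silane, nitroveratryl carbamate, PEG, triazole, nitrobenzyl linker, RGD and integrin. Now we circle everything that breaks at 365 nm, and we get two circles. The nitrobenzyl linker is one, but the nitroveratryl carbamate anchoring the PEG is also photocleavable. They sit in series, so cutting either releases the integrin with its ligand.

Could the lower cut account for much of the signal? Nonspecific ultraviolet damage would be a small worry, since ordinary PEG, silanes and protein barely absorb at this wavelength. Nitroveratryl groups, however, absorb well there, generally better than unsubstituted nitrobenzyl groups. We don't know the relative cleavage rates, but we should expect a dose that cuts the linker to cut a substantial share of the anchors too. We could therefore see extensive release even with a completely inert peptide linker.

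Now we check our controls. The dark sensors show that spontaneous dissociation is slow, but darkness protects both sites. Peptide-free sensors, if illuminated, should reveal loss of the coating, since every chain carries the photolabile anchor. That also makes our 90% uncertain, because the microbalance counts departing PEG and its coupled water along with protein. Subtracting that background would improve the mass estimate, but it still wouldn't tell us which bond freed the integrin.

So we could conclude that light removes material from this surface, probably including integrin, but we couldn't say that the peptide linker cleaved, let alone with 90% efficiency. To test it, we should use a photostable PEG-silane with the same 1 mol% azide and compare RGD attached through the nitrobenzyl linker with RGD attached through a non-cleavable one. Light-dependent loss from only the first surface would show that the linker works.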